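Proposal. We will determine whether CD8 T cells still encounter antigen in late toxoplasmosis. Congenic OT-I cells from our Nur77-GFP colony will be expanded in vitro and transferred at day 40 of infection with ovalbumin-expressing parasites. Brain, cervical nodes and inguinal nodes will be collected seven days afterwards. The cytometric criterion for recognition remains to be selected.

Review. The open choice concerns how to detect an encounter that may precede sampling by days. Indicators of current activity need not preserve that information, whereas a cumulative record can.

Your colony makes GFP the obvious candidate, but under these conditions it can read the same whether or not antigen is present. The failure is unexplained, and could lead you to report that encounters have ceased.

Specify CellTrace Violet labelling just before transfer, with the percentage of fully diluted congenic donors as the criterion. Add time-matched parental-strain infections to measure bystander division. Inguinal nodes cannot serve that purpose, as they may be just as positive as cervical ones. Budget about eleven mice per group over three experiments, analysed as blocks, and require a reproducible excess over parental controls for each node type. As confirmation, donors should accumulate in the brain, fully diluted, only when ovalbumin is present.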